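A bacterial geneticist would naturally assume that restoring a missing protein restores its function. Yet I read that Pseudomonas parB mutants, given a working gene next to the faulty one, can look normal on a blot and still produce cells without chromosomes. The reason is unknown.

Formulators get caught too. A drug dried together with surfactant and cellulose can be highly soluble yet dissolve more slowly than a simple powder blend, probably because it is trapped inside. Both measurements stop short of the performance that matters.

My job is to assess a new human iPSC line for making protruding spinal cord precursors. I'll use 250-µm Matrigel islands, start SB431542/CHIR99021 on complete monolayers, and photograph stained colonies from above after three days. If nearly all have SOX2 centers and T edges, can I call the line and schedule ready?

My photographs stop short as well. They establish cell identity, as the blot establishes protein and the solubility test establishes capacity, but I need a shape. I could claim near-perfect yield with hardly any protrusions.

With this schedule that's likely, since colonies confluent at induction mostly turn into domes and usually stain correctly anyway. The observation rests largely on one line, so I'll keep a full well for comparison. The rest get 10 µM SB431542 and 3 µM CHIR99021 when at least half covered but still gappy. I'll sign off only if day-three confocal side views show localized protrusions.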